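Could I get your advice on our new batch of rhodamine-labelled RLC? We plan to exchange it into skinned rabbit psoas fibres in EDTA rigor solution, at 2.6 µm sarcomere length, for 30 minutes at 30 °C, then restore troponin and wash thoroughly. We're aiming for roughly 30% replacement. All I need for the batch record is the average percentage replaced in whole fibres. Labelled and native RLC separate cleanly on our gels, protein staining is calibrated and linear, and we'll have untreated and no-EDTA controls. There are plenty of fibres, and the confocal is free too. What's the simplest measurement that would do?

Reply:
Since you only need a whole-fibre average, the choice turns on whether the labelled band on a gel fairly represents RLC that has replaced native protein. The main way it could mislead is if labelled RLC sticks elsewhere in the lattice and survives washing. Your no-EDTA fibres address that, because with magnesium present the native light chain stays largely bound, so their labelled band shows sticking plus any slight background exchange. After thorough washing I would expect it to be small beside 30%.

A second possibility is that EDTA strips native RLC and leaves some heads empty, which would inflate the labelled fraction. With labelled RLC available during the warm incubation, vacated sites should mostly refill. Any substantial loss would also be apparent in the lanes you already plan, as less total RLC relative to the essential light chains than in untreated fibres. Troponin loss is dealt with by your restoration step and does not enter the RLC ratio.

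Exchange could also be uneven, favouring the fibre's edge or differing between the overlap and non-overlap parts of the A-band in rigor at 2.6 µm, although labs report mixed results on whether overlap matters. That could matter for interpreting probe signals from particular regions, but dissolving whole fibres averages over it, which is exactly what your record calls for. The confocal would show where the label sits, yet it cannot see native RLC, and converting rhodamine brightness into a percentage would introduce calibration problems that your protein stain has already solved.

I would use densitometry of one protein-stained gel. Pool several washed fibres per lane, run them beside your two controls, and record 100 times the labelled RLC divided by the sum of labelled and native RLC. Both bands come from the same lane, so fibre size and loading cancel. With clean separation and linear staining, I am quite sure that is sufficient for the batch record, and you can leave the confocal unbooked.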